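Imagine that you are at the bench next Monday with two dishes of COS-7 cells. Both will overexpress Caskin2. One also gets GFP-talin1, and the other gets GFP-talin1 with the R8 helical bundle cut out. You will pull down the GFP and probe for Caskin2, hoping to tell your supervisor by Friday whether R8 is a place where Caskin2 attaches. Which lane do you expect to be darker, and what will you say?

The deletion lane is darker in this system, and yet R8 binds Caskin2 directly. We are still short of an explanation, but you can see that demanding a weaker band would reject a real site.

So add dishes. Include GFP alone, and repeat each bait with Caskin2 whose binding motif is disabled. Check for similar inputs and normalise to the bait you captured. If binding survives and depends on that motif, try other talin fragments for further sites. Then put R8 through a binding test on its own, and take that answer to your supervisor.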